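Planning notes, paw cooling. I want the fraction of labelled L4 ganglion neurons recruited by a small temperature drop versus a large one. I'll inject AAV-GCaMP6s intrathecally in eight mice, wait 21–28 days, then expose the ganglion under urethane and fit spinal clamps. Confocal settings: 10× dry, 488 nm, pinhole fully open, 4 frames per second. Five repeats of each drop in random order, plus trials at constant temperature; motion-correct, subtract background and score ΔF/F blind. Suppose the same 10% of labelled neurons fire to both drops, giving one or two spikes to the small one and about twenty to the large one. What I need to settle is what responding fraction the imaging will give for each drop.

Your two fractions will differ mainly if one or two spikes fall below detection while twenty do not. For that to create a convincing recruitment effect, the sparse response would have to stay buried in noise in a large share of cells, even across five repeats.

That seems unlikely with this preparation. GCaMP6s is sensitive enough to report single spikes under good conditions, and cooling afferents mostly have small somata, where calcium entry per spike is appreciable relative to volume. As a rough estimate, I would expect a transient of several percent to a few tens of percent, lasting around a second. At four frames per second you will sample it several times, and the open pinhole collects plenty of light across each soma. Averaging five trials can improve signal to noise about twofold if spike timing is consistent. You may still lose some dim cells or cells with particularly narrow spikes.

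The open pinhole also admits light from neighbours, which could inflate the count for the large drop. With only a tenth of cells active, background subtraction and requiring a soma-shaped response should keep that minor. Your clamps and constant-temperature trials help control motion and chance events.

I would expect about 10% for the large drop and close to 10% for the small one, perhaps roughly 8–10%. The clear difference will be much larger, longer signals in essentially the same cells. Set the detection threshold from your constant-temperature noise, since a high fixed ΔF/F cutoff would discard real small responses, and do not interpret a slight shortfall as recruitment.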